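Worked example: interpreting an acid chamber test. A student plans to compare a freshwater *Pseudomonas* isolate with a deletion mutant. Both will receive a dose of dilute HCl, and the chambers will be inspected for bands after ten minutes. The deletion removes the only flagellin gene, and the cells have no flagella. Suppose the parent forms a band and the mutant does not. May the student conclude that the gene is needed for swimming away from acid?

The usual approach reads a missing band as a failure to escape, and its flaw is that some cells flee without ever forming a band. This arises in swimming mutants that have lost a chemoreceptor. *Helicobacter pylori* lacking TlpB, for instance, makes no band after a dose of acid but leaves a small acid source within seconds. Questions about receptors are therefore settled by filming that early response in single and combined knockouts.

The mutant in this example has no flagella. A hidden escape response would require it to swim, and it cannot do so at any time after the acid arrives. The strength of the buffer, the shape of the gradient and the number of working receptors make no difference to that. The parent's band shows that the chamber supports a response in cells able to move.

The ordinary reading is thus correct. The student should run the chamber test as planned and, given that result, report that the flagellin gene is required for swimming away from acid because it is required for swimming.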